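A synthetic chemist would naturally assume that bromine on an aromatic ring survives removal of a protecting group with hydrochloric acid. On very electron-rich rings it can be lost or replaced by chlorine, probably because acid makes bromination reversible. A group that is ordinarily stable can react in unusual company, leaving products that are easily taken for the intended one.

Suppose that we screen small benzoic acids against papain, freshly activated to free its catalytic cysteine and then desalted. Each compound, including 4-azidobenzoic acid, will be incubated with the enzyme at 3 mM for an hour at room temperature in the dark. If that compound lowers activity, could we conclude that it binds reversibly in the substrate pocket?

This screen also trusts a substituent to stay put under unusual conditions. The azide corresponds to the bromine, and papain's reactive thiol to the acid that unsettles it. If they react, intact enzyme will decline and we will overestimate reversible binding. The chemist's fix, changing the acid, has no equivalent, because we need the thiol.

Millimolar azidocoumarin can modify a reactive peroxiredoxin cysteine within an hour at room temperature, without copper or alkyne, giving sulfenamide and sulfur-loss peaks. Papain and this aryl azide may behave similarly, so check before concluding.

1. Record intact masses after the incubation, including the region below the parent.
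2. Look for the azide's mass minus N₂, here +135.1 Da, and for −32.06 Da.
3. Compare vehicle-only and thiol-blocked enzyme, which should lack both peaks.
4. Assay 4-aminobenzoic acid as an azide-free comparison.
5. If the peaks appear, measure their time course at 3 mM and withhold any reversible binding constant.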